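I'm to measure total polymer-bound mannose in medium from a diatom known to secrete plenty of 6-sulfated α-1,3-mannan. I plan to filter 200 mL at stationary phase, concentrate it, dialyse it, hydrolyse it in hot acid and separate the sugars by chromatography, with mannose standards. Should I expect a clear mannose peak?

This concentrate will be crowded with other material, and passengers can shut down the next reaction. I remember that the adapter-opening enzyme mix USER II barely cuts in a finished DNA ligation, probably because of some unknown carryover. Diatom concentrate can likewise silence mannan-degrading enzymes, possibly through other glycans, leaving a negative inconclusive until anion exchange is done.

But that failure needs an enzyme to inhibit, and my cleavage is done by acid. Acid also strips off sulfate, so I won't need the exo-acting sulfatase that frees mannose after enzymatic digestion.

I expect a clear peak. I'll hydrolyse the dialysed concentrate as planned, treat the standards identically, and report total polymer-bound mannose per litre of culture.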